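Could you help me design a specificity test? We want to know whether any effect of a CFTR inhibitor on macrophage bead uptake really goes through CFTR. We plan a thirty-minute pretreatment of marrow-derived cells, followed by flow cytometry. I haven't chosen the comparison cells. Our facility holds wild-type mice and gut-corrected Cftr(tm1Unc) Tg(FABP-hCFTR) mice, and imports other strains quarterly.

Your test needs cells with no target, and the strain on hand would leave that to a promoter's being off. Regulated genes often produce something even then. In the archaeon Haloferax, for instance, stationary cells given no inducer can still make enough of a tagged protein to form visible spots.

Here the promoter is nominally intestinal, but the expression is far from faint: these macrophages make human CFTR RNA at about the normal mouse level. If your inhibitor acted on the human protein, you would see an effect in the "knockout" and wrongly call it off-target. Nor would normal uptake in untreated cells show that CFTR is unneeded.

Import a null line without the rescue transgene, with wild-type littermates. Before adding any drug, test the differentiated macrophages by RT-PCR for the disrupted mouse region and for human CFTR, using a positive control for each. Verify the protein's absence with an antibody reactive to both species.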